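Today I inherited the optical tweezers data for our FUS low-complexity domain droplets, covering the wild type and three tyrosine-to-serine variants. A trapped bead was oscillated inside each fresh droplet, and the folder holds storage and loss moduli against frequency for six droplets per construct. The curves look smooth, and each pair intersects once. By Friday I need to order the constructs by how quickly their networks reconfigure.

My first impulse is to invert each crossover frequency, but that is exact only for one Maxwell mode. If a fast conformational mode has more than about a quarter of the network mode's viscosity, the crossing mostly reflects the fast one. I could be low by severalfold or beyond tenfold, and a mutation that merely shifts the viscosity balance could look like faster reconfiguration.

So I will fit both moduli at once to G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²], with two modes and ω in rad/s. The viscosities ηᵢ and times τᵢ must be shared and nonnegative, with τ₀ < τ₁. I will minimize log residuals from several starts, then use the residual pattern and an information criterion to see whether one mode, or τ₀ fixed at zero, suffices.

The ordering will rest on the slower time, τ₁, with τ₀ and η₀/η₁ also tabulated. I will bootstrap over droplets and leave constructs unranked where differences fall within uncertainty. Wherever 1/τ₁ lies below our frequency window, I need to request slower oscillations.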